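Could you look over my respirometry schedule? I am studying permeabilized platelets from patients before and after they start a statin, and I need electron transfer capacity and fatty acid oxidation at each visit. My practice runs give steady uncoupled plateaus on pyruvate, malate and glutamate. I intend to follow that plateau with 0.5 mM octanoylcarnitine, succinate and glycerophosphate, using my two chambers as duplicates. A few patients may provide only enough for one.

Take octanoylcarnitine out of the run that supplies your electron transfer capacity. Added where you propose, it can push platelet flux down, leaving later readings below the true maximum. Use your duplicate chamber for fatty acid oxidation instead.

For capacity, give pyruvate, malate, ADP, glutamate and succinate, and note the coupled rate, P. Titrate uncoupler until respiration stops rising, and record that as E.

For fatty acid oxidation, begin with ADP and just 0.1 mM malate, and let the signal settle. Add octanoylcarnitine and then cytochrome c. Your result is the increase from the malate plateau to the cytochrome c plateau. You can then supply the other fuels and uncouple, but trust that value as a maximum only if your capacity chamber agrees on matching substrates.

Before ending with antimycin, get both sides uncoupled on succinate, glycerophosphate and rotenone. Top up the uncoupler stepwise, as platelets can require more once glycerophosphate is present. Suspect a shortfall if the sides disagree. If they agree, NADH pathway inhibition remains possible, because rotenone hides it. Check (E − P)/E too. About a fifth is a loose guide for healthy platelets, while E well under P suggests inhibition, drift or a misjudged uncoupler dose.

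For your small samples, decide now which endpoint matters more. If it is E, read it before any octanoylcarnitine and forgo fatty acid oxidation capacity. If you need both, first confirm in a few paired runs that early addition preserves E.

Finally, spend some practice material on measuring the inhibition, since the evidence is slight and I cannot tell you its size. Inject octanoylcarnitine into one uncoupled chamber and vehicle into the other to track drift. Using antimycin-corrected fluxes close to the injection, calculate 1 − (after/before) for each. Please do not interpret a dip alone as statin damage to fat oxidation.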